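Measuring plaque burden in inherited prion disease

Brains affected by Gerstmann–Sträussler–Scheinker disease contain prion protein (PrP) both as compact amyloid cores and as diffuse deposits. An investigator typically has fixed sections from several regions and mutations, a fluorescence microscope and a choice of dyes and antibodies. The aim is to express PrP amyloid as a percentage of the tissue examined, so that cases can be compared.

A dye must be shown to label the cores in each variant and region. The oligothiophenes pFTAA and HS-84 reveal A117V neocortical plaques, but F198S cerebellar cores can remain nonfluorescent despite staining with thioflavin S. Fluorescence then comes from the periphery, probably from co-deposited amyloid-β (Aβ). Darkness therefore does not exclude amyloid, and brightness in tau-free tissue does not establish PrP. This pattern is documented only qualitatively and need not appear in every patient.

Prepare serial sections for the candidate dye, thioflavin S, mid-region PrP immunostaining and Aβ immunostaining. Include a dye-positive control and omit formic acid from dye sections. Identify cores by thioflavin S and PrP together, then assess the candidate in cores and rims separately. Examine Aβ in every case.

Retain a candidate only when it reproduces the cores, and prefer thioflavin S for F198S. After excluding Aβ rims, which thioflavin S also stains, calculate load as 100 × confirmed core area / sampled tissue area. Total PrP immunoreactivity includes nonamyloid material and is reported separately.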